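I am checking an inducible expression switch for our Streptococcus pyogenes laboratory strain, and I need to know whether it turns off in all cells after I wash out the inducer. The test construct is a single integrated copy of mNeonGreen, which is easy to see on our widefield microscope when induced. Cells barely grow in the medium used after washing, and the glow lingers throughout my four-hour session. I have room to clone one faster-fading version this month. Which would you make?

Make mNeonGreen with the full S. pyogenes ssrA tag, changing its last three residues to LDD. The familiar ASV ending would probably leave even induced cells nearly invisible. LDD is often called stable, but in this species it costs little brightness and loses roughly half its signal in three hours without synthesis. Those expectations come from limited testing, so first check induced cells against a promoterless control. Then image hourly after washout beside a translation-blocked sample. Cells that have switched off should dim like that sample, without going dark.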